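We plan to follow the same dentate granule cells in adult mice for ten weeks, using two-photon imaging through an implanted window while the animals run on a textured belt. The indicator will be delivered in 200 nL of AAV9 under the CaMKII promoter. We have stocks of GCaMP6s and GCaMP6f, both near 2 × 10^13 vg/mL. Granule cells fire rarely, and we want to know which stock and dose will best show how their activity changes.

Rare firing favors a sensitive indicator. But granule cells gate excitation entering the hippocampus, and strong GCaMP6s expression makes them more excitable. Generalized seizures can follow, typically 6–8 weeks after injection and possibly earlier with implants. Your recordings would then describe an epileptic circuit. Comparably delivered GCaMP6f rarely does this, so seizure risk must outrank sensitivity.

Choose GCaMP6f, pilot dilutions with the window for all ten weeks, and take the lowest usable dose. Because the evidence is limited, check pilots and GFP controls with 24–48 hours of video, EEG and EMG weekly.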